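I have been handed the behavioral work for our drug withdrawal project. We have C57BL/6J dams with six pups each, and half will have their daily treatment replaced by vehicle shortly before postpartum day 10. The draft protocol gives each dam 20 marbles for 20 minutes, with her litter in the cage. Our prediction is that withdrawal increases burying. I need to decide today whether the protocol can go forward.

My first question is whether the score has room to move. Nursing C57BL/6J dams with their pups bury only about one marble in 20, at home or in an unfamiliar cage. That would ruin a search for a decrease, and I would have to take the litters out. I could not borrow a baseline or dose from virgins either, since repeated low-dose citalopram can push separated dams back to almost no burying while leaving virgins unchanged.

But we predict an increase. Controls near one leave some 19 marbles available, so the pups can stay and I will approve the draft.

I will use 5 cm of sawdust, allow 30 minutes of acclimation, and count marbles at least two-thirds covered when the 20 minutes end. For 80% power, I need about 16 × (SD / expected increase)² dams per group. Evidence in nursing mice is limited, so the SD should come from a pilot in our own dams. I will also record activity, in case withdrawal simply makes them restless, and then compare the groups as planned.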